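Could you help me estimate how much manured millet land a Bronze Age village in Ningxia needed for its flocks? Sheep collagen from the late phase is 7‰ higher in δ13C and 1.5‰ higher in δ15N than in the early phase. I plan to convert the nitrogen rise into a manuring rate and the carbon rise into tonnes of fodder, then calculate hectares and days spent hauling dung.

Your hectares depend on whether these sheep ate crops at all. In semi-arid northern China, wild C4 herbs can exceed neighbouring C3 herbs in δ15N by roughly 1–5‰, depending on species, so grazing alone can lift both values.

First convert δ13C to C4 fractions. With endmembers 14‰ apart, yours rose by 0.5. Then calculate:

Residual = observed δ15N rise − D × rise in C4 fraction.

D is wild C4 minus wild C3 δ15N. A starting value of 2.3‰ explains about 1.2‰, leaving only about 0.3‰. Repeat with 1–5‰, zero and a negative value, carrying through errors in diet and phase means. Use shares of dietary nitrogen if the forages differ in nitrogen content.

Evidence for the offset is mixed, so check it in plants growing together on unmanured local ground.

Only a clearly positive residual, supported by charred millet values, should enter your manuring calculation. Otherwise, include a scenario with no manured fodder land or hauling, while noting that crop feeding remains possible.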